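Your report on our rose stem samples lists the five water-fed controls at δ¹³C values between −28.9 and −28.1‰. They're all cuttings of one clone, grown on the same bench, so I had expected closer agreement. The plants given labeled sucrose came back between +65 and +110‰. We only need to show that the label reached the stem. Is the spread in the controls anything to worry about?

No, a spread of 0.8‰ is ordinary, even within one clone. Small differences in light, water supply and stomatal opening change how strongly each plant discriminates against ¹³C, and stem samples also differ in age and in their proportions of bark, wood and pith. Measurement itself typically contributes about 0.1 to 0.2‰. Your controls sit just where a C3 plant such as rose should.

Your lowest labeled sample is about 93‰ above the highest control, which is more than a hundred times the whole control range. The label clearly reached the stem, provided the sampled tissue wasn't directly wetted by the feeding solution. The wider spread among labeled plants is also expected, since uptake and transport vary between cuttings.

There is no need to rerun anything. Show the individual values for both groups, give the control mean and standard deviation, and state where you sampled relative to the feeding point. Describe the result as sucrose-derived ¹³C in the stem, because bulk analysis doesn't show whether the carbon is still in sucrose.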